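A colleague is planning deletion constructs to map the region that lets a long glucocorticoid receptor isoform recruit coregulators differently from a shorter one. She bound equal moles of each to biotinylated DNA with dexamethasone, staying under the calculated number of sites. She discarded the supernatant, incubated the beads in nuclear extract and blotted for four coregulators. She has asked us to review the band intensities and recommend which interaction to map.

Bands like these arise after receptor and coregulator have both survived extract incubation and washing, and they need not grow with receptor input. Recovery can peak and then fall, even with spare DNA sites and the supernatant discarded. Because isoforms that bind DNA alike can peak severalfold apart, equal moles could send her mapping a difference caused by dose.

Before cloning, she should fix all other conditions and run both proteins through the whole procedure in doublings from about 0.06 to 4 µg, alongside beads without receptor. She should blot for an established coactivator of both and select each isoform's smallest input with near-maximal signal above background. A best signal at either end calls for a wider series, and a second known coactivator should confirm the choice.

She can then compare three independent pulldowns at those inputs, reporting absolute recovery and background-subtracted signal per retained receptor. I would map only differences that persist at neighboring doses and in cells. How widely the decline occurs is unknown, and this series tests it for her proteins.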